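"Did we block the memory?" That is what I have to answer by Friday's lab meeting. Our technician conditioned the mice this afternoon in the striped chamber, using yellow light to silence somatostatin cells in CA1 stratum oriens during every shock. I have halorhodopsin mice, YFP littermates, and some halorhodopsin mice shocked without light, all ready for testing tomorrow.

Low laser-off freezing won't answer this, because the memory might surface only when those cells are silenced again. Before testing natural recall, I'll run two minutes off, three on at training settings, and two off, in both the striped chamber and a novel one, counterbalanced. Somatostatin silencing can work somewhere new, while other manipulations may not. Results conflict across labs, so I'll check both. I'll subtract first-period percent freezing from light-on freezing. A reversible rise in either chamber, absent from both control groups, means a fear memory formed.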